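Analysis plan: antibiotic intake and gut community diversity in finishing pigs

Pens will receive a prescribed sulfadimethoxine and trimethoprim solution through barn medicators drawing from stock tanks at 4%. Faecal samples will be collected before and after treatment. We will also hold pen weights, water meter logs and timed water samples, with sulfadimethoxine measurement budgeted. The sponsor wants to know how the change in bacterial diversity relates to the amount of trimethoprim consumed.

The model requires measured trimethoprim intake, so we will add that assay. Trimethoprim can be lost selectively between a 25-fold stock and the drinker without visible warning. Intake inferred from the label could be an order of magnitude too high, making a drug that scarcely arrived appear to spare the gut community.

Both compounds will be quantified in stock and at each study pen's drinker, before renewals and approximately 1, 4, 8 and 12 hours afterwards. Recovery will be concentration divided by target. Each drug's daily exposure will be Σ[drinker concentration (mg/L) × interval intake (L/kg)]. Sampling will continue after flushing, since lingering trimethoprim could affect follow-up faeces.

We will regress pen-level diversity change on measured intakes. If the two intakes track closely, we will report only their joint association. Pens lacking trimethoprim assays will be excluded from that model and listed as "not determined", with nominal doses footnoted as possibly large overestimates. Existing evidence is too limited to justify imputing losses. Claims about systemic effects will require plasma data.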